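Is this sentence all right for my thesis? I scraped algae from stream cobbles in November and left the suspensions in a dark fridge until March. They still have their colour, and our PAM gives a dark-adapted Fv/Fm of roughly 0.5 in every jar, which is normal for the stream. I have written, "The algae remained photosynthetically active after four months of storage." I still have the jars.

For now, your data support only this: "Variable fluorescence persisted, although photosynthetic activity was not established." Whatever photosystem II remains can produce a normal ratio even when sustained electron transport is unmeasurable, and colour can outlast transport too.

To test your original claim, run a rapid light curve. Dark-adapt all samples equally, for five minutes or longer, then apply about nine 20-second steps up to light that saturates fresh stream algae. At each irradiance E, read fluorescence F and maximum Fm′, and work out relative transport as rETR = 0.5 × E × (Fm′ − F)/Fm′.

If transport is measurable, you can write "active". Fit rETR = E/(aE² + bE + c) and quote rETRmax = 1/(b + 2√(ac)), explaining that you have no November baseline.

If it stays at noise level, and a filtered blank and fresh algae read properly, write "electron transport was undetectable". You cannot yet say they died, as that requires repeated curves over a week or more in good growing conditions. There is too little evidence across algae to guess which outcome you will get.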